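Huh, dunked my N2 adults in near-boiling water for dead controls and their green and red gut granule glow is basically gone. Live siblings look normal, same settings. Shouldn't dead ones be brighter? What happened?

The hot water did it. Brief heating at about 95°C fixes worms and nearly eliminates their green and red gut autofluorescence. The mechanism is unknown, so don't assume the granules themselves are gone.

The brightening you're thinking of is death fluorescence, which is blue and transient. It needs a DAPI filter set, and you'd have to check whether any blue signal survives near-boiling.

For dead controls, try about 50 to 55°C for 10 to 15 minutes, confirm there's no response to touch, and image promptly in all three channels beside live siblings. Milder heat or any other killing method may also change the glow, so if you need an autofluorescence baseline for live imaging, use live N2 in levamisole. If you just need to identify dead worms, SYTOX staining is more dependable.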